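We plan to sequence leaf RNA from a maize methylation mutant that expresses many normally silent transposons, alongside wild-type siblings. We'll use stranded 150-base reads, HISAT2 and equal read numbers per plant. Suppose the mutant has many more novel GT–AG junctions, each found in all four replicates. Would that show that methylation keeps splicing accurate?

Best answer. Deeper sequencing would be the usual objection, but your read numbers are equal.

What remains unequal is the supply of sequences with several near matches. When software is allowed to break such a sequence in two, it can escape a mismatch by borrowing half from a neighbouring copy. More repetitive input means more opportunities.

Your mutant supplies extra transposon reads, so it could appear to splice sloppily even if its splicing were unchanged.

HISAT2 does create false introns between nearby repeats, and neither GT–AG ends nor replication excludes them. How much they contribute in your mutant has to be measured. Put every alignment file through EASTR, which tests whether a junction's flanks resemble each other and how often they occur in the genome. Drop the flagged alignments, report the flagged fraction by genotype, and count distinct junctions again. Only the excess left after that screen is a candidate for an effect on splicing.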